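This method is for measuring native antigen in stressed, thimerosal-preserved vaccines by competitive ELISA, where the sample captures antibody and the remainder is read on an antigen-coated plate. Reading everything against one preservative-free standard assumes that all curves share a shape. With type 1 and type 3 poliovirus-like particles on aluminum phosphate, 0.005% w/v thimerosal breaks that assumption, lowering the maximum optical density (OD) and changing the slope even without heating. Lower OD reads as more antigen, so a common standard could overstate potency, by an amount you need to measure in your own assay.

Spinning down the adjuvant leaves thimerosal in the supernatant, and some reaches the plate. One possibility is that it affects the coating antigen or the antibody. Alternatively, it may alter the sample particles even at 4 °C, although simple epitope loss would raise OD.

Check for interference on one plate by running antibody with dilutions of antigen-free placebo and of unstressed samples at 100% and 50% of nominal antigen, each prepared with and without full-strength thimerosal. Compare plateaus and slopes, and calculate recovery against both preservative-free and thimerosal-containing references. A lowered placebo signal shows assay interference, whereas a change confined to antigen-containing wells calls for investigating sample damage.

If thimerosal interferes, the first thing to try is an unstressed 4 °C reference of identical formulation, preservative included, diluted and run alongside the stressed samples. One way to analyze the results is to fit that reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. Fix its plateaus and slope when fitting samples of that formulation, then calculate percent remaining as 100 × reference EC50/sample EC50. Require 80–120% recovery and a relative standard deviation of at most 20%. If it fails, try removing thimerosal or equalizing it across wells.

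A matched reference hides any damage it has already suffered, including decay during storage. Include a preservative-free arm with its own reference in the same run. Comparing the two references measures that damage only once interference is removed.

With other antigens, antibodies, adjuvants, thimerosal concentrations or ELISA formats, run the one-plate check anyway before reworking the assay. In the poliovirus-like particle assays, neither aluminum phosphate nor 0.5–1% v/v 2-phenoxyethanol causes comparable distortion.

Keep a common standard when the placebo signal is unaffected and the unstressed curves coincide. When thimerosal interferes with the assay, start with a matched reference and adopt it once it passes the recovery check.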